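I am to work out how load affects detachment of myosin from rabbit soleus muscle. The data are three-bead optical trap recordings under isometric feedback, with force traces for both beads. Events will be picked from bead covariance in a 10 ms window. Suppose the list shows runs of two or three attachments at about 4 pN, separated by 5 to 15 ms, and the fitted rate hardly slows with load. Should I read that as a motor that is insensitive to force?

I can't say until I know whether each run is really one attachment. With human β-cardiac heavy meromyosin under feedback, covariance can rise briefly during an apparent attachment and be scored as detachment. That is a passing observation from one instrument, so for soleus myosin it is a risk to check. Splitting would shorten my lifetimes and put baseline readings under load.

I'll overlay motor-bead force from gaps under 20 ms, twice my window, on clear detachments near 4 pN, taking the baseline tolerance from nearby unbound stretches. Where force holds after real detachments have relaxed, I'll join events across gaps that are both under 20 ms and free of any return to baseline. This rule is unvalidated, and joining real rebindings would inflate lifetimes, so I'll check the limit against this motor's rebinding and force relaxation times.

Only then will I drop events under 20 ms, measure forces, and fit both versions, noting the fraction merged. If the gaps relax normally, I'll keep the original fit. If force holds, I'll judge load sensitivity from the merged events.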